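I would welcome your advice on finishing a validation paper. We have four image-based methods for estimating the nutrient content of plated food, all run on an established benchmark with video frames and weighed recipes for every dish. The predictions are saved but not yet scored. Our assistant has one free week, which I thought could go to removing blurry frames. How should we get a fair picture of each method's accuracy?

Spend that week on the recipes first. Removing poor test frames tends to gain a few percentage points at most, and the value of cleaning training images is not established. By contrast, grossly wrong ingredient weights in fewer than one dish in a hundred can make agreement limits up to ten times wider.

The reason is that k references overstated by E among n dishes add about kE/n to mean absolute error (MAE), but about kE²/n to residual variance. All four methods would look noisy and biased low. Your own gain depends on which errors are present.

Begin with the prediction files unopened. Have your assistant tabulate the quartiles, standard deviation and extremes of each target, split by split, and mark physically implausible servings. Skewness by itself is no fault.

Next, review the recipes. Set each ingredient's weight beside its usual portions and confirm that the components reproduce the published totals. Include dishes of unremarkable mass, whose nutrients may still come from a corrupt entry.

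Then settle each marked case using the frames. A correction needs independent support, such as an obvious decimal error, and must be carried through to mass and every nutrient. Generous portions that are real remain. Records beyond repair are excluded from the corrected version. Write down every change.

Now evaluate each method's saved predictions against both published and corrected references. From the differences d, prediction minus reference, obtain MAE = mean(|d|), percentage error = 100 × MAE / mean(reference), and Bland–Altman limits = mean(d) ± 1.96 × SD(d), updating the reference mean for each version.

Present the versions side by side with counts of corrections and exclusions. One preserves comparability with the literature, and the other gives the fairer picture you want. A clean audit needs only one table.

Lastly, inspect isolated points on the Bland–Altman plots and dishes that all four methods miss. They may contain unlisted ingredients or just be hard, so shared failure alone is no ground for exclusion.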